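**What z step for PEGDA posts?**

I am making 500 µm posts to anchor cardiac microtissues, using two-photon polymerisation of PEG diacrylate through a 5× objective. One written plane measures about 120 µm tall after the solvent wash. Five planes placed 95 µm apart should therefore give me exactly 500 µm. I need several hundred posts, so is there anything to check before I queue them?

**Best answer**

Yes, check that a stack survives the wash. One plane's height can suggest a step about five times too large, so your posts could emerge stunted or bent, or vanish. Probably only the middle of each plane cures firmly, leaving weak joints despite the overlap.

Print full-height test blocks at steps of 5, 10, 15, 20, 30, 45, 65 and 95 µm. Repeat at several powers and speeds that single planes survive, with your production line spacing and glass treatment. Wash them normally, image them from the side, and plot measured height divided by design height against step. Take the largest step that consistently leaves well-shaped blocks with a ratio near one.

If blocks fail, shrink the step first. Do not expect more power or a slower scan to repair them. Sound but overly tall blocks suggest overcuring. Once the step is settled, recover time by scanning faster, and compare a real post before and after washing.

The fivefold figure rests on one other resin and objective, so let your blocks decide.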